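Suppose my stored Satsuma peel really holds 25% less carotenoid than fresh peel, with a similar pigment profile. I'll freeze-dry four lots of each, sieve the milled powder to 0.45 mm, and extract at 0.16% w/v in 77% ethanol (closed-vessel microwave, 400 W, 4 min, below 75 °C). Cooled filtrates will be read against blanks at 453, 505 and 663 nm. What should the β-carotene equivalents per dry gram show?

I'll start with how much pigment reaches the solvent. A loading of 0.16% is 1.6 mg of powder per mL. If dry peel holds roughly 0.2 to 1 mg of carotenoid per gram, I get at most 0.3 to 1.6 μg/mL. With an absorptivity near 0.25 per μg/mL in a 1 cm cell, that gives absorbances of roughly 0.08 to 0.4, within the linear range.

My main question is whether the solvent saturates, because Satsuma pigments are largely xanthophyll esters, which dissolve poorly in aqueous ethanol. A shared solubility ceiling would make both peels read alike. But I have 625 mL of solvent per gram, and only a micromolar or so of pigment, divided among many compounds. Incomplete recovery seems likelier than a hard ceiling, and with similar profiles and particle sizes, both peels should lose similar fractions. An extraction at half the loading would confirm this by giving the same yield per gram.

Could heating erase the difference? Four minutes below 75 °C should destroy little pigment, and proportional losses cancel in the ratio. I also consider background colour, but the abundant flavanones absorb mainly in the ultraviolet, and ripe peel has little chlorophyll. Only appreciable browning during storage would be likely to narrow the gap.

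I expect the stored peel to show about 25% less β-carotene equivalents per dry gram, a stored-to-fresh ratio near 0.75. That ratio is more trustworthy than the absolute values, which are an index of extractable mixed carotenoids.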